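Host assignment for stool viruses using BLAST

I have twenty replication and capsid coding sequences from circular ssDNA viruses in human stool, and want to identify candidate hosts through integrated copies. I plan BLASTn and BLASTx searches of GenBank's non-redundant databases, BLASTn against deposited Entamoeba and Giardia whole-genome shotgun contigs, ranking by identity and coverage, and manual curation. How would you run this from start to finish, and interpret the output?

The most informative part of a hit is its flanking sequence. Viral DNA contaminating a genome project usually assembles as a short, virus-only contig, whereas an integrated copy continues into parasite sequence and often carries stops or frameshifts. Contamination would have to create the same false junction in independent assemblies to mimic a shared insertion, so your curation can readily separate the two.

Run BLASTn and BLASTx against the non-redundant databases, starting at an E-value of 1e-5, and set aside hits to free viruses. Search the parasite contigs with the sensitive blastn setting, adding tBLASTn for older, diverged copies. Rank by identity and coverage, and merge overlapping hits. Extract each locus with a few kilobases on either side, annotate the flanks, compare isolates, and search it back against GenBank to confirm viral affinity.

Copies embedded in parasite sequence indicate past infection by related viruses, making that genus a strong candidate host. Give virus-only contigs no weight. A missing hit excludes nothing, since many viruses leave no integrated copies.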